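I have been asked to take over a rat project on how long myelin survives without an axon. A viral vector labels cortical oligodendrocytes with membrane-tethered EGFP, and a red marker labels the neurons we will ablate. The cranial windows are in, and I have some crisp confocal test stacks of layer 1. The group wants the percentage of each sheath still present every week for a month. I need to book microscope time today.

The booking has to be for the two-photon microscope, baseline included. Those crisp test stacks only tell me about healthy myelin. Once its axon is gone, a sheath can turn into bright pieces linked by thin, dim membrane, which confocal imaging can miss. I would subtract those links as gaps and probably overstate the loss. Dividing by baseline would not help, since the dimming comes later.

I will excite at 920 nm and settle power, averaging, and threshold on pilot sheaths that have already lost their axons. Then I will pick sheaths parallel to the pia, align each week to the baseline trace, and examine every apparent break slice by slice with the contrast raised. Faint links count toward length. Only retracted ends and signal-free gaps over about 1.5 µm, a working cutoff, come off. Percent remaining is 100 × current length / baseline length.

The evidence for this bias is only qualitative, and two-photon may miss membrane too. I will image some degenerating and healthy rat sheaths both ways in one session, looking for a confocal shortfall confined to the degenerating ones.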